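Negative-stain electron microscopy is meant to show what a protein has assembled into. The sample is placed on a grid, blotted and washed. Vimentin forms large bundles with zinc, yet its grids look nearly bare, probably because the bundles stick poorly or wash off. Successful assembly looks like failure.

Dissection can deceive similarly. A crab's pericardial organs store one molting hormone in small regions that tear away easily, especially near the molt. Their loss resembles hormone release, while an evenly spread control peptide hardly changes. Both preparations miss a particular part of the target, and the gap invites a biological explanation.

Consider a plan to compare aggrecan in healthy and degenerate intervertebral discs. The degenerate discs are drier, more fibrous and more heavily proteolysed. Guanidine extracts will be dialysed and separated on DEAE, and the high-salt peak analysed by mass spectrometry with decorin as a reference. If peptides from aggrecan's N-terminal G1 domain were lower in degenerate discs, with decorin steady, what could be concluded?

A claim about whole tissue would rest on one selected portion, which may represent the two groups unequally. The high-salt peak collects molecules bearing glycosaminoglycan chains. Cleaved G1 without them elutes earlier and goes unseen, like the bundles. Decorin carries its own chain and so, like the crab's control peptide, can be recovered while the target is lost. The result could mean that G1 has been cut free, with none missing from the disc.

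In aneurysmal aorta, this loss exceeds the benefit of a roughly threefold proteoglycan enrichment, leaving G1 weaker than in the starting extract. In discs it remains a suspicion. To test it, deglycosylate and digest the extract, flow-through, early peak and late peak identically, and compare G1 and the C-terminal G3 domain separately. An immunoblot should place any free G1 in the earlier fractions. Conclude that extractable G1 has fallen only if it is lower in the unfractionated extract.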